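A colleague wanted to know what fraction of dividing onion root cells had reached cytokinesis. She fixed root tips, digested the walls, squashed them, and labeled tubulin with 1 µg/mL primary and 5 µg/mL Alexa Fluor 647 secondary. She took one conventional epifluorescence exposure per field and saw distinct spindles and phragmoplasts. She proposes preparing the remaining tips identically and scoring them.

Her preparation suits the question. A secondary concentration this high becomes a concern in dSTORM of intact roots, where background and simultaneous blinks obstruct the fitting of single molecules. She is recognizing large structures in ordinary exposures, so bright labeling helps, and cutting the secondary toward 0.04 µg/mL could hide them. She should continue at 5 µg/mL, score coded slides, and calculate the fraction for each root. Staining outcomes are mixed between laboratories, so she should check background with the usual slide lacking primary antibody.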